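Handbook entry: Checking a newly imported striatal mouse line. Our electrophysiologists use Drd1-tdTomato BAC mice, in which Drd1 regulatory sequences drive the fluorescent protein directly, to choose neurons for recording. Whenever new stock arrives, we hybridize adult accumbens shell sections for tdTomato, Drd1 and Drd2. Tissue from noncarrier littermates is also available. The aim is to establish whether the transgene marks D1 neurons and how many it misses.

The usual approach predicts targeting from adult marker expression, which can fail when Cre leaves a permanent record of earlier activity. That may explain why GENSAT Drd1-Cre can deplete a floxed transcript in most shell D2 cells, and such crosses need Cre-negative and germline-null references. This line has no recombinase or deleted exons. Its tdTomato mRNA reflects current transcription, so ordinary colocalization is appropriate.

1. Stain carriers and noncarriers in one batch, so that their backgrounds are comparable.
2. Set the tdTomato cutoff on noncarriers, because they lack the target sequence entirely.
3. Assign Drd1 and Drd2 identities with the tdTomato channel hidden, so that the reporter cannot sway the calls. List cells with both markers separately, since a few are normal.
4. Report the percentage of tdTomato cells containing Drd1, which shows how trustworthy the label is.
5. Report the percentage of Drd1 cells lacking tdTomato, which shows how many are missed.

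Expect about half of projection neurons to be labeled. Release the stock if labeling follows Drd1 consistently across animals.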